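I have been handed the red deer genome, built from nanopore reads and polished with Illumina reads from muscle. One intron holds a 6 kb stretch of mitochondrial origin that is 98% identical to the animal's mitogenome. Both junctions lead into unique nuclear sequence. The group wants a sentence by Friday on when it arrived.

The junctions tell me where it sits, but who supplied the interior bases? Muscle is rich in mitochondria, and their short reads could have polished an old insertion into a modern-looking one. If the truth were near 90%, my date would be about five times too young. That mechanism is inferred, and most loci are fine, so I need a test.

I will use the flanks to extract this locus from independent red deer, wapiti and sika assemblies, then align every copy to one mitogenome, doubled to handle circularity. Finding the insertion is not enough. The identities must nearly agree. If ours is several points higher, or there is nothing to compare, I will rebuild it from raw nanopore reads anchored in the flanks.

If the corroborated copy is recent, I will reconstruct an ancestral deer mitogenome of age T and calculate (1 − f) × T. Here f is the fraction of ancestral-to-modern changes the insertion carries, excluding the control region. I will give a range, checked against which deer share it. Until then, Friday's sentence says "identity unverified, possibly much older."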